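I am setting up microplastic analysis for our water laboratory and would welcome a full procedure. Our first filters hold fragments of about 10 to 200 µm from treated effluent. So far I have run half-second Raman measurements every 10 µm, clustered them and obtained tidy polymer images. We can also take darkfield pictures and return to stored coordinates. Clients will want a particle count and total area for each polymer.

Raman spectra get weaker towards the edge of a particle. At half a second, rims and even entire particles can fail to join a polymer cluster, so a tidy image may hold only about half the particles and a third of their area. The change that matters most is to measure geometry optically and use spectra for identity.

1. Deposit little enough that particles do not touch. Clamp the filter flat and photograph it in darkfield, giving the smallest target more than about 50 pixels of area.
2. Apply a light blur. Set each pixel's threshold to its Gaussian-weighted local mean minus a constant. Run large and small particles separately, with initial windows of 49 and 9 pixels. A global threshold can overlook a large share.
3. Mark several pictures by hand. For count, total area and summed Feret diameters, calculate |automatic − manual|/manual. Adjust the windows, constants and size boundary to minimise the average of the three. Examine false positives and misses separately, and remember that skilled markers also disagree.
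4. Store each particle's centre, moving the target well into the material if the shape is curved or hollow.
5. Acquire about 20 s there and match against a library. On some particles, confirm that other positions give the same identity.
6. For each polymer, count the confirmed particles and sum their optical areas. If you can measure only a random n out of N, multiply both totals by N/n.
7. Map carefully where particles have poor contrast or mixed composition.

The evidence is thin and laboratories report differing results, so audit your existing maps. Overlay them on the pictures, rejoin split regions and take longer spectra of unassigned particles. Mapped area divided by confirmed optical area gives your recovery. Until then, describe the map totals as probable underestimates, and do not rescale them using my rough fractions.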